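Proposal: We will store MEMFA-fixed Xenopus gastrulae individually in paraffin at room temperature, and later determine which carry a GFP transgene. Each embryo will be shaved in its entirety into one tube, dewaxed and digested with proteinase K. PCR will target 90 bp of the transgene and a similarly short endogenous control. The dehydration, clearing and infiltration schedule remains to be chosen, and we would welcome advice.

Review: Fixation damage to DNA is the obvious objection, but such short amplicons are well suited to it. I also considered that you are embedding something small but densely filled, in which solvents may exchange slowly and leave the centre poorly supported. In these embryos, yolk probably retains alcohol and excludes wax, and 12–16 hours of xylene is reported to give better sections than brief clearing.

However, crumbling matters only if the answer depends on pieces keeping their positions. All your shavings go into the same digest, where a crumb supplies the same DNA as a perfect ribbon. The yolk may well break up, but that can't change the genotype. Use an ordinary small-specimen schedule, with complete alcohol dehydration, about 30 minutes of xylene and an hour of wax.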